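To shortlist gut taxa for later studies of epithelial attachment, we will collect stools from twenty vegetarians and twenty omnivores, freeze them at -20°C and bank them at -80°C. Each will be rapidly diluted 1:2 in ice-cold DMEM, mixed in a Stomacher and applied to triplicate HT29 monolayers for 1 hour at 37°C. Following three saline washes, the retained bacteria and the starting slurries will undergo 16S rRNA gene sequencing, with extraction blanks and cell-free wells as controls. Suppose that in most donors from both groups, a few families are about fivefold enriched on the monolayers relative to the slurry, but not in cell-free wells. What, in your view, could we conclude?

Your final number is a family's share of the retained DNA divided by its share in the slurry, so it helps to follow that DNA from the stool onwards.

Freezing, thawing and blending will kill some bacteria and rupture a fraction, especially Gram-negatives. Their released DNA counts in the slurry but mostly washes off the monolayer, which could make sturdier families look enriched. To produce fivefold enrichment that way, however, about 80% of the starting signal would have to become washable debris while those families were spared. That is unlikely with frozen whole stool and gentle paddle mixing, and it should also enrich them in the cell-free wells. Dead but intact bacteria generally keep their surface adhesins, although attachment requiring active metabolism may be missed.

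During incubation, bacteria can also multiply, settle with food particles or stick to plastic. An hour from an ice-cold start is too short for fivefold growth, and settling or general stickiness should again show up without cells. Washing then discards the weakly held organisms, as intended. At extraction and PCR, family-specific biases largely cancel because you compare each family with itself in the slurry.

You could reasonably conclude that these families are preferentially retained on HT29 monolayers under these conditions, across donors from both diets, and that they belong on your shortlist. The enrichment is relative and shows no dietary difference. Whether they bind directly or through partner bacteria, and whether they attach to mucus-covered epithelium in vivo, are questions for your later studies.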